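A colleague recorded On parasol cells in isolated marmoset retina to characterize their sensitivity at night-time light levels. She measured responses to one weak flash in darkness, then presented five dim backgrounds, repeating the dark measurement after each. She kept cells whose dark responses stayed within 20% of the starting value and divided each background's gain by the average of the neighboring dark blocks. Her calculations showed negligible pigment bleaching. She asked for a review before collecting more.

The repeated dark blocks are the weak point. Ruling out bleaching does not rule out changes in the circuit. In macaque On parasol cells, small responses are suppressed in darkness, apparently less so once light has been shown. If marmosets share this behavior, her denominators may be too large, pushing normalized gains down. Her 20% rule could also reject stable cells and admit fading ones.

She should renormalize existing data to the first dark block, provided the tissue had seen no earlier background, and state the flash strength. Stability in those recordings remains uncertain.

In future, she should finish a dark series at several strengths before any background. She should then measure a fixed flash on about 0.05 isomerizations per rod per second, immediately and after each test level, excluding periods with lasting changes larger than trial variability explains.

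That level is borrowed from limited macaque evidence. She should verify that marmoset responses are linear and repeatable there, and test whether dark responses change after exposure while the reference stays constant.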